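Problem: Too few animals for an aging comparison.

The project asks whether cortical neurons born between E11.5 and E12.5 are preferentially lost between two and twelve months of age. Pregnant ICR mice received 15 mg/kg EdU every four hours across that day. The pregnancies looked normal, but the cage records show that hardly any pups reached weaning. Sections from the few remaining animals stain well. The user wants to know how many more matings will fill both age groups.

Remedy: Change the schedule before adding matings. At this stage, four-hourly dosing can lose nearly every pup to stillbirth or abandonment, even though it is workable a day earlier. Survival has to take priority over catching every S phase. Give four 15 mg/kg injections six hours apart, which should still label roughly five times as many cells as one pulse. Survival on this schedule is poorly quantified, so follow pilot litters through nursing and size both age groups from that yield. If losses remain heavy, inject less often. Lowering each dose instead is untested.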